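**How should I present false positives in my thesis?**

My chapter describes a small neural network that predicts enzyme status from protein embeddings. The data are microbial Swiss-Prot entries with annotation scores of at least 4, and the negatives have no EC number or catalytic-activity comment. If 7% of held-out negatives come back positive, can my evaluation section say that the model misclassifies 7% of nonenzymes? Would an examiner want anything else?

**Best answer**

Write "7% of held-out proteins lacking enzyme annotation were called enzymes." Your version claims that they are all noncatalytic, but only about three in five microbial Swiss-Prot negatives of this kind have support for such a role. Current records give roughly one in twenty an explicit catalytic annotation and another tenth a suggestive one, leaving the remainder uncertain. Your score cutoff doesn't fix this, as it only concerns how complete a record is.

Before interpreting the number, add a subsection that grades the negatives:

1. Put your predictions aside and download every negative's current name, family, EC and reaction annotations, catalytic GO terms and caution statements.
2. Write ordered rules, catching inhibitors, pseudoenzymes and noncatalytic subunits before an enzyme-like name can mislead you.
3. Use "enzyme" where catalysis is explicitly annotated and "likely enzyme" where a name, family or tentative annotation strongly suggests it. Use "nonenzyme" where a noncatalytic role is supported and nothing indicates catalysis, and "uncertain" where evidence is scant or contradictory.
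4. Tabulate the count and mean predicted probability for each grade. With an embedding classifier on these proteins, expect the lowest mean for nonenzymes and the highest for the enzyme grade.
5. Give the fraction flagged among all held-out negatives, then the fraction after dropping both enzyme grades.

*Is this sure to get me a better false-positive rate?*

No. You can rely on grading to expose doubtful labels, and a material drop in step 5 does tell you that your rate depends on them. How far a held-out rate will move isn't established, so treat that comparison as a check that may show little change. Nor would a smaller number be the corrected rate, since the grades come from annotations and an inactive relative of an enzyme could fool both the database and your network.

Put the grade table and both fractions in the chapter, and lead with the reworded sentence.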